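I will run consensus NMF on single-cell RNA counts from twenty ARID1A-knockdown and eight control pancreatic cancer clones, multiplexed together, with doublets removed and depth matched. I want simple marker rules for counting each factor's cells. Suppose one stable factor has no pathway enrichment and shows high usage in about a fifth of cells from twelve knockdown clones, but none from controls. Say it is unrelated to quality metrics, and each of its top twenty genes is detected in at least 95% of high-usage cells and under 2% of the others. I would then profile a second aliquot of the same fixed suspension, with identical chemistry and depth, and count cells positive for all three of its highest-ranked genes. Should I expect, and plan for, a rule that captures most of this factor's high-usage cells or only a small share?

Requiring three genes at once gives a cell three chances to be missed, and in sparse single-cell counts that can be costly. How costly depends on the detection rates, which I have. Each gene is missed in at most 5% of high-usage cells. Even if the three sets of misses never overlapped, I would lose at most 15%, leaving at least 85%. Independent misses at that rate would leave about 86%, and misses concentrated in the same cells would leave more.

A high NMF loading does not by itself make a gene a good marker, because a factor can combine genes that are each seen only sporadically or are also expressed elsewhere. The stated rates exclude both problems. Each gene appears in under 2% of other cells, so fewer than 2% of those can pass the triple rule, and probably far fewer unless their stray detections coincide.

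Will those rates carry over? I chose the genes and defined high usage in the same data, so the figures may be slightly optimistic. But a fifth of the cells from twelve clones should be a substantial sample, and all twenty genes show the same sharp separation, so I am not relying on three lucky ones. The second aliquot comes from the same fixed suspension, leaving no opportunity for the cells to change state in culture. Identical chemistry and depth should preserve the chance of detecting each transcript.

The lack of pathway enrichment limits what I can say about the factor's meaning, but it has no bearing on whether its genes are detected together. Doublet removal, matched depth and independence from quality metrics also leave little reason to suspect a fragile technical pattern. Whether ARID1A loss causes the state is a separate question that this count need not settle.

I expect with good confidence to capture most high-usage cells, roughly 85% or more, and I will plan on using the three-gene rule as it stands.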